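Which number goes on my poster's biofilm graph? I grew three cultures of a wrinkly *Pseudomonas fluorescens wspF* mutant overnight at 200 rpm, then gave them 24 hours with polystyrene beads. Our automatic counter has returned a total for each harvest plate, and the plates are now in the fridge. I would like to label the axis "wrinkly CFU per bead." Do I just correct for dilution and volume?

The overnight at 200 rpm is what catches my eye. In shaken broth, excess matrix is a burden, and smooth derivatives, most likely carrying suppressor mutations, can gain ground before the beads go in. Beads will not reliably exclude them, and your counter has pooled both types.

Take the plates out and score them by eye, ideally beside equally old colonies of the ancestor. Do not be surprised if one or two in every five are smooth. That is only a loosely supported guide, and your recount will show whether it fits your strain.

Your axis needs wrinkly colonies × dilution factor × recovery volume / plated volume. Show total CFU and the smooth share of all colonies for each culture too.

On the next run, plate the dispersed inocula as well, since harvest plates alone cannot reveal when smooth cells built up. Check for surviving clumps, which undercount wrinkly cells, and restreak a few smooth colonies to confirm that the trait is inherited. If you find a mixture, say so in the caption, because a pure wrinkly population might attach differently.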